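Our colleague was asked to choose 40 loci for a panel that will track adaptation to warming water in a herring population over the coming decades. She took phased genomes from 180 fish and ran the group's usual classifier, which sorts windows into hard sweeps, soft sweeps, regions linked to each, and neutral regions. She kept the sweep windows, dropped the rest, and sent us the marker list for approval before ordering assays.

Review: Hold the order. Monitoring needs alleles that are still changing, but this classifier learned only from fixed sweeps. Such models assign most partial hard sweeps to linked classes, however well centered, and very few to soft. The discarded windows may thus contain her most useful markers.

She should add partial hard and partial soft classes, each with a linked partner. This generally retrieves most partial hard sweeps and barely affects the other five classes.

For each class, she needs around 2,000 simulations reflecting herring demography, missing data and mispolarization. Selection belongs in the middle of 11 subwindows, or a random flank for linked cases. Partial sweeps should end uniformly between 0.20 and 0.99, and soft ones begin at 0.20 or below. She can then train a convolutional network on diversity, spectrum, linkage, iHS and SAFE summaries, normalized across subwindows and ordered by family.

Because experience varies between laboratories, she should compare held-out confusion matrices for both models before rebuilding the panel. New partial candidates also need screening for introgression and balancing selection.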